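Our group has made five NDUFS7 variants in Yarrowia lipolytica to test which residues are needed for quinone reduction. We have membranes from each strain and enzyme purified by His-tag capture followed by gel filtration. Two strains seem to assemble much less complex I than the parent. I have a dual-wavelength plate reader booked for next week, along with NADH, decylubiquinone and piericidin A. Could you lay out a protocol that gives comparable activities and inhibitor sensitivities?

Order deamino-NADH (dNADH) and base your comparison on it, including for the purified samples. Yarrowia's alternative NADH dehydrogenase, NDH2, is present in membranes and can persist through both purification steps. With NADH, it can make a dead variant seem active and piericidin-resistant, but it barely reacts with dNADH. Carryover varies too much for a standard correction, and subtracting inhibited rates could erase true resistance.

1. Check each purified sample by SDS-PAGE for an additional band near 60 kDa, which mass spectrometry can identify. A tidy native gel is insufficient.

2. Warm 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS to 32 °C.

3. Add purified enzyme to 0.5 µg/mL and decylubiquinone to 200 µM. Set up wells with and without 1 µM piericidin A.

4. Start with 200 µM dNADH, and start a duplicate set with NADH. Piericidin-insensitive turnover confined to the NADH set implicates NDH2.

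5. Fit the linear fall in A340 minus A380. Calculate µmol/min/mg as |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).

6. Take inhibited wild type with dNADH as your baseline. Background can be around 0.5 µmol/min/mg, but measure yours. Score a variant as undetectable if it matches this baseline and piericidin does not lower it. If its inhibited rate is clearly higher, test resistance by titration.

7. Measure complex I content separately with 100 µM dNADH and 500 µM acetylpyridine adenine dinucleotide (APAD⁺). Include piericidin, add alamethicin for membranes, and read A400 minus A450 using 3.16 mM⁻¹ cm⁻¹.

8. Normalize to content only after showing that activity exceeds background. Otherwise your two poorly assembling strains could gain apparent activity purely through division.

Before calling any residue catalytic, obtain spectroscopic or structural support, because even an assembled variant can lack a functional N2 cluster.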